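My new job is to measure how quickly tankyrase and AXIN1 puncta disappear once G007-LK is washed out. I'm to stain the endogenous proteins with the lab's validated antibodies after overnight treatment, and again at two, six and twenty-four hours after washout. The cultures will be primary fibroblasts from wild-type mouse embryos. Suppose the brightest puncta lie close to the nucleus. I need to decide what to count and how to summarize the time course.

Is there any reason not to take these puncta at face value? The case I know of is HEK293, whose resident adenoviral E1B-55k sweeps endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies that persist under G007-LK. Labs don't all see the same thing, so people with 293 cultures have to check theirs. But that requires the viral protein, and primary wild-type mouse fibroblasts have no gene for it. Sitting beside the nucleus doesn't make a punctum artificial either. This is an ordinary staining and counting job.

1. I'll seed coverslips at equal density for each time point and treat overnight with G007-LK or matched DMSO.
2. I'll fix the starting pair, wash the rest into drug-free medium, and collect them on schedule. Each gets 15 minutes of 4% paraformaldehyde followed by 15 minutes of 0.1% Triton X-100.
3. I'll stain the whole series together, using our tankyrase and AXIN1 antibodies at their established dilutions and then secondaries at 1:500. Each incubation will last an hour at room temperature in PBS with 4% BSA.
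4. I'll choose fields in the nuclear channel and take wide-field Z-stacks at 63x. Exposure will stay constant, set so that the brightest treated sample doesn't saturate.
5. I'll segment about 100 cells per condition with one threshold, recording the number and intensity of double-positive puncta in each. Those next to the nucleus count like any others.
6. I'll run three independent cultures and treat each culture's mean as one replicate.

The DMSO series gives me the baseline, and the excess above it is the clustering caused by the inhibitor. I'll count every double-positive punctum, plot that excess against time since washout, and report the interval in which it falls to half its starting value.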